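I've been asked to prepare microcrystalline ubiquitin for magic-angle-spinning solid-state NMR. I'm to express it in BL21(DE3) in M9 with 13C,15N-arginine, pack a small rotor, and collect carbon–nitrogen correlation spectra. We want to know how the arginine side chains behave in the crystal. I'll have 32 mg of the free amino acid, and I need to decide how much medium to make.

My peaks will come from added arginine that reaches the protein, alongside the cells' unlabeled supply. For ubiquitin grown this way, incorporation is low up to about 40 mg/L and high at 80–120 mg/L, whichever spectrometer I use. A liter would waste my label and fill the rotor with mostly silent protein.

I'll try less medium first, accepting less protein. Since labs' results differ, I'll check small cultures at 0, 40, 80 and 120 mg/L by peptide mass spectrometry. With incorporation confirmed, I'll grow 300 mL at 100 mg/L.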